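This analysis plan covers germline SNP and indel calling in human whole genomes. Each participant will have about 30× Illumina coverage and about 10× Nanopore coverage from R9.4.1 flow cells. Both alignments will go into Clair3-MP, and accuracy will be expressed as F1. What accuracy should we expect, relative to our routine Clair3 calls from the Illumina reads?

We expect worse calls. At these depths, Clair3-MP has roughly triple the error (1 − F1) of Illumina-only Clair3, despite being trained on this coverage mix. Results differ between labs, so we will downsample one chromosome of a truth sample, excluded from training and sequenced with our chemistry, to the study depths. We will call each platform alone with our best caller, then both together, scoring SNPs and indels separately. The primary callset will come from Illumina alone unless joint calling has lower error than the best single platform for the variants we need.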